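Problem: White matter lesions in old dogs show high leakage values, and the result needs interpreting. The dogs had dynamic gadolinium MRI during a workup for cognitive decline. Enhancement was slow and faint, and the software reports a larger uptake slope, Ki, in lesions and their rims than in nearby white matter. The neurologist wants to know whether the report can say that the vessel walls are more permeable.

Report plasma volume (vp, the Patlak intercept), and give regional Ki contrasts with and without vp as a covariate, treating regions as repeated measures within dogs. Ki approximates permeability times vessel surface, so extra surface alone can raise it. An excess that survives adjustment suggests leakier walls. One that vanishes does not exclude them, because lesions can have fewer, wider vessels holding more plasma per unit surface, making vp a poor substitute for surface. Labs disagree on whether lesion and rim vp run high or low, so check both in your dogs.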